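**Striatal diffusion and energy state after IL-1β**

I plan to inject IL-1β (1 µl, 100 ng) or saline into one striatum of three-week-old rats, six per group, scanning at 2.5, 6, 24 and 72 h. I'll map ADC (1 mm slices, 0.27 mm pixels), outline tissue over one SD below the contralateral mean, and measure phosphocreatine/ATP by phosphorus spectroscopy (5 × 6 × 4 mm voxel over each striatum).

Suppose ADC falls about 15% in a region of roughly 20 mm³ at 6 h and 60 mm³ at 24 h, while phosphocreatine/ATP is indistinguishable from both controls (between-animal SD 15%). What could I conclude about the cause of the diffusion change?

The tempting inference is that diffusion fell without energy failure, but the two measurements sample different tissue. The phosphorus voxel holds 120 mm³, so the affected region fills at most about 17% of it at 6 h and 50% at 24 h. Comparison with the opposite side or with saline animals does not cancel this dilution by normal tissue.

With six animals per group and a 15% SD, the standard error of a group difference is about 9%, and reliable detection requires a whole-voxel change of roughly 25 to 30%. If ATP were maintained, halving phosphocreatine within the lesion would lower the measured ratio by only about 8% at 6 h and 25% at 24 h. Even complete local loss at 6 h would give only about 17%. Pairing hemispheres could help, but only to the extent that the variation is shared within animals.

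The ratio also assumes that ATP is a stable reference. Severely compromised cells lose both metabolites and drop out of the spectrum, leaving healthy cells to supply a nearly normal ratio. This could conceal serious injury even at 24 h. In addition, a threshold one SD below the contralateral mean selects about 16% of normal pixels if it uses the pixelwise spread, so the true affected volume could be smaller than outlined unless checked against saline maps.

The cause of the ADC fall would therefore remain undetermined. The 6 h spectrum says almost nothing about local energy state, while the 24 h spectrum argues only against a very large, uniform fall in the ratio. Neither excludes energy failure or establishes an alternative mechanism. Separating these possibilities needs measurements at the scale of the lesion, such as perfusion mapping and localised lactate spectroscopy, or regional ATP and phosphocreatine assays after rapid in situ fixation.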